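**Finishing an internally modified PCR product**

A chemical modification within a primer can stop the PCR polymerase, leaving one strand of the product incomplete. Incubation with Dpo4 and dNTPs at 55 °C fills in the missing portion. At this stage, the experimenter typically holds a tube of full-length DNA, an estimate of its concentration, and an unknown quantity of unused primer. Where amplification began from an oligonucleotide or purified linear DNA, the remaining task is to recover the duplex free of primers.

The customary shortcut is to add Exonuclease I to the same tube, which overlooks the activity of Dpo4 at 37 °C. Cooling stabilizes short contacts between primers, and the polymerase can turn these into double-stranded dimers beyond the reach of a single-strand nuclease. The primer band may therefore fade even as a new contaminant accumulates.

Direct addition is appropriate only when sensitive staining of a denaturing polyacrylamide gel shows that PCR has exhausted the primers. In every other case, separate the DNA from polymerases and dNTPs by column immediately after fill-in. A brief heat step will not disable Dpo4.

Adjust the recovered DNA to 1X ThermoPol buffer and treat each 100 µl with 0.5 µl of Thermolabile Exonuclease I at 37 °C for 4 minutes. Transfer to ice, inactivate in a block already at 80 °C for 1 minute, and finish with another column.

No tolerable primer level has been established, and the effect has been described only qualitatively. Confirm on native and denaturing gels that digestion has removed the primers without introducing shorter duplexes.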